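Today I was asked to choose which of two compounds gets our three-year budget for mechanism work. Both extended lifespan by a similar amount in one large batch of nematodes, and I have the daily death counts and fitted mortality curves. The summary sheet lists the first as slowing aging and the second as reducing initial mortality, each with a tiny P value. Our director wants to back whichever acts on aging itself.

This choice rests on labels that one batch cannot establish. Fitted Gompertz slope and baseline offset each other, so shifting some early deaths can reassign the benefit. Next time, both compounds might extend life equally well and swap labels. Those P values ignore variation between batches.

I'll keep both candidates and request independent repeats first. Fitting each batch separately, I'll compare slope effects, and then baseline effects, by dividing their difference by √(SE₁² + SE₂²). Slower aging gets a say in the budget only if it recurs at a similar size.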